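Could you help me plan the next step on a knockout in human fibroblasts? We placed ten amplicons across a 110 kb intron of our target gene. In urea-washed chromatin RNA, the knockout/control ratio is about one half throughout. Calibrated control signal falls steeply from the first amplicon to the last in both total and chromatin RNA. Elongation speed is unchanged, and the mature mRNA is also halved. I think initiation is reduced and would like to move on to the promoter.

Go ahead with the promoter work, taking reduced initiation as your explanation. An even chromatin ratio becomes misleading when excised introns stay in the pellet and decay slowly enough for their 3' signal to level out the nascent gradient. Your controls fall steeply, as is usual for long human introns. Intron degradation therefore outpaces elongation, and the gradient is intact. A substantial splicing change would have tilted your ratio, so you have no need to fit a retention model.

For the figure, calculate the knockout/control ratio at each amplicon within each biological replicate. Plot its logarithm against position, and report the average level and the slope with confidence intervals. With elongation speed unchanged, a uniform ratio of one half corresponds to about half the productive initiation rate, which agrees with your mRNA measurement.

Then compare polymerase occupancy at the promoter and in the early gene body. Productive initiation counts polymerases that actually proceed into the gene, so this will help you distinguish weaker recruitment from reduced release of paused polymerase.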